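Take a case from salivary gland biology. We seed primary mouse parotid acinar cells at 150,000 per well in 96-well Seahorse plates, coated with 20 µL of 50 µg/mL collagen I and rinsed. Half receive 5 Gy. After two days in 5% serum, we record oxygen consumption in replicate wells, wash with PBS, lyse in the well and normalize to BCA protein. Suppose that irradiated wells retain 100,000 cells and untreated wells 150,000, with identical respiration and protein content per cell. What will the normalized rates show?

Normalization cancels cell number only if the measured protein comes almost entirely from cells. The collagen coating could interfere, because it adds a fixed amount of non-respiring protein that counts for more in the sparser, irradiated wells.

The coating supplies at most 20 µL × 50 µg/mL, or 1 µg. At a rough 200 pg per acinar cell, untreated wells hold 30 µg of cell protein and irradiated wells 20 µg. If all the collagen were measured, their normalized rates would be 30/31 and 20/21 of the true value, a difference of about 1.6%. Even at 100 pg per cell, the gap is only about 3%. A 10% deficit would require roughly 9 µg of background at the first estimate. The real contribution will be below 1 µg, since some collagen is rinsed away, some resists lysis, and collagen responds weakly in BCA. Serum protein could act similarly, but the change into assay medium and the PBS wash should leave little behind.

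The normalized rates will therefore be essentially equal. Irradiated wells will show about two-thirds of the raw oxygen consumption and two-thirds of the protein, and any deficit from the coating, around 1–2% or less, will be lost in ordinary well-to-well scatter.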